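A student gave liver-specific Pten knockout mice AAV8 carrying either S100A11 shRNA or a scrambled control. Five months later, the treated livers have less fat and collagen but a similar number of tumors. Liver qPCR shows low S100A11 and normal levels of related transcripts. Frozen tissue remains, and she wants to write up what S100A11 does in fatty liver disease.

**1. What should she measure before writing?**

She should blot treated and control livers for S100A11 and S100A10 with paralog-specific antibodies, normalize to loading, and divide by the control mean. Sustained S100A11 knockdown can partly deplete S100A10 protein while sparing its mRNA. Both qPCR and short culture experiments can miss this. The evidence is thin and may not hold everywhere, so her own tissue must decide.

**2. How would low S100A10 change her reading?**

S100A10 loss can reduce fibrosis and promote tumors in fatty liver. It might therefore explain some of the collagen benefit while hiding tumor protection. She should credit the outcomes to the treatment, score tumor volume separately, and avoid calling S100A11 irrelevant to tumor formation.

**3. Could it also explain the lower fat?**

Possibly, but labs disagree on whether S100A10 loss reduces or worsens steatosis. If the protein falls, she needs an S100A10-only knockdown group, similarly depleted, to establish the direction in her model. Effects need not add, so attribution requires restoring S100A10 during S100A11 knockdown.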